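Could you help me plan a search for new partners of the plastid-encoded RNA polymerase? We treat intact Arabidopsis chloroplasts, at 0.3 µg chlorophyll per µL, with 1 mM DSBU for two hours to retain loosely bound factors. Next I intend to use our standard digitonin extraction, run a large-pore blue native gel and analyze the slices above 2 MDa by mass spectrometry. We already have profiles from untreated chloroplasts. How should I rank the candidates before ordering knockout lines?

A ranking from that gel would favor whatever escaped the pellet and could miss the partners you want. Cross-linked chloroplasts largely resist digitonin, and dodecyl maltoside releases little above 2 MDa. Change the extraction first, and trust the covalent links to retain partners.

Mix your treated suspension 1:1 with 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. After 20 minutes at room temperature, spin for two minutes at 20,000 × g. Load 20 µg chlorophyll equivalent on the large-pore gel, omit all Coomassie and put 0.1% SDS in the cathode buffer. Ramp from 0 to 100 V over 45 minutes, then to 460 V over 18 hours. Run an SDS extract without DSBU alongside.

Locate the polymerase by its clustered subunits, since its apparent mass may be several times that in your old profiles. Rank highest the proteins that comigrate with it, depend on DSBU for that position and have cross-links to its subunits. A missing link does not disqualify a candidate, and recovery alone does not prove a native assembly.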